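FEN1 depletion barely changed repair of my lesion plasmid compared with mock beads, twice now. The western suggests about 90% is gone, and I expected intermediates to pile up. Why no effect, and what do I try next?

My best bet is that the remaining 10% is enough. Extracts can hold far more FEN1 than a little plasmid needs, and a late endpoint hides slower repair. Add another round of depletion with fresh antibody beads, aiming for 98% or better against a dilution series of mock extract. Then sample at 2, 5, 10, 20 and 60 minutes.

Next, your lesion may not need FEN1. Uracil and natural abasic sites can go through short-patch repair, where pol beta removes the sugar phosphate without making a flap. A tetrahydrofuran (THF) site blocks that step, so include it as your positive control. The substrate can matter too: plasmids ligated in vitro are relaxed, which in Xenopus egg extract keeps patches to a nucleotide or two and might lessen the need for FEN1. If that's your setup, compare a portion supercoiled with gyrase. The other possibility is that another nuclease, such as EXO1 or DNA2, is covering.

The quickest discriminator is to incubate a labeled 5′ flap oligo, with protected ends, in dilutions of both extracts. Substantial cleavage at the flap base after depletion points to leftover FEN1. If cleavage is gone and only THF repair slows, your lesion can use short-patch repair under these conditions. If both still repair normally, try co-depleting the backup nucleases. Confirm any defect by adding back recombinant FEN1.

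Look for intermediates by running a small fragment spanning the lesion on a denaturing gel, because total incorporation can look normal even when ligation fails. If depletion won't go deeper, try a FEN1 inhibitor or nuclease-dead FEN1 in the depleted extract.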